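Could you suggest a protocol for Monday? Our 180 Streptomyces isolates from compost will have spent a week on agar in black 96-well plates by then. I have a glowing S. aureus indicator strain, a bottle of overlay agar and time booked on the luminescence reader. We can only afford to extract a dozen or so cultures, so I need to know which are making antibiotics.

Leave the overlay agar on the shelf and give each well 100 µL of indicator in nutrient broth at 5 × 10^5 CFU/mL. In agar, antibiotics that spread poorly can leave a shining border of survivors, making producers read as negatives. Incubate humidified at 30°C, then read on Tuesday and Wednesday, at 24 and 48 hours. Pick only wells no brighter than the reporter-free blank mean plus four standard deviations, since mere dimming may be competition. Check that cutoff with known producers and nonproducers, and confirm your picks independently.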